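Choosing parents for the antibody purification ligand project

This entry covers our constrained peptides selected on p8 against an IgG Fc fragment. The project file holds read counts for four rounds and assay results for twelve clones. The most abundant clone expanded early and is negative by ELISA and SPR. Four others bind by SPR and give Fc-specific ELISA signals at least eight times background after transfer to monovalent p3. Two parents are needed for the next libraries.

The usual approach advances only assay-positive clones, and its flaw appears when all hits bind at tens of micromolar or worse. Avidity on p8 can then enrich a good parent that neither assay detects, and that clone merits further work on p8. Here, four confirmed binders already work on p3, so follow the usual approach.

1. Choose the two best of those four by SPR. ELISA signal also depends on display level, so it ranks affinity poorly.

2. Archive the abundant negative clone. Its binding is unresolved, but establishing it would take extra libraries just to reach a stage that four others have already reached.

3. Build the maturation libraries directly on p3. These parents comfortably exceed twice background there, and monovalent display favors affinity over avidity.

4. Randomize the binding loops softly with 70:10:10:10 nucleotide mixtures. This changes each residue about half the time, exploring alternatives while retaining much of the parent.

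5. Measure several descendants as folded synthetic peptides by SPR, because clones that look alike by ELISA can differ widely in Kd.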